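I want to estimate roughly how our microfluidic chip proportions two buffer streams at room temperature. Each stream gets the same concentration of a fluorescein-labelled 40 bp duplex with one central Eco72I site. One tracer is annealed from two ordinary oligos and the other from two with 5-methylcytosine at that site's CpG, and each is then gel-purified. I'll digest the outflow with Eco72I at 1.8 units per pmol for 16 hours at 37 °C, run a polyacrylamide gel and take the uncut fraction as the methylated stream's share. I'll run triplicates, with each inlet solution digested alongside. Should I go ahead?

Your readout requires each tracer to keep its identity from inlet to gel. The main way to lose it would be strand exchange, which would create hemimethylated duplexes that may resist cutting and inflate the methylated share. However, a 40 bp duplex of ordinary composition is far below its melting temperature at 37 °C in digestion buffer, and gel purification removes the spare single strands that might invade it. The roughly 20 bp products should stay paired too, and their blunt ends give them no foothold on intact tracer. I would expect negligible exchange, even overnight.

Incomplete digestion would bias the result in the same direction. Your enzyme dose is not a large excess, since short duplexes carry many sites per microgram, but sixteen hours and ample flanking DNA make it plausible. Any shortfall will appear as an uncut band in the unmethylated inlet lane. Likewise, CpG methylation should block Eco72I, and the methylated inlet lane will show any leakage. Nuclease contamination would show up in those lanes as smearing or loss of the expected bands.

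Some DNA could stick to the tubing or channel walls, but the tracers are almost identical in size, charge and label, so selective loss is unlikely to matter for a rough estimate. Incomplete mixing on the chip is harmless once the whole outflow is collected in a tube. Cutting also conserves the fluorescein, merely moving it into a faster band, so its signal needs no correction for fragment length.

Yes, go ahead as planned. Provided the inlet digests come out essentially fully cut and fully protected, uncut fluorescence divided by total fluorescence is a sound estimate of the methylated stream's share.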